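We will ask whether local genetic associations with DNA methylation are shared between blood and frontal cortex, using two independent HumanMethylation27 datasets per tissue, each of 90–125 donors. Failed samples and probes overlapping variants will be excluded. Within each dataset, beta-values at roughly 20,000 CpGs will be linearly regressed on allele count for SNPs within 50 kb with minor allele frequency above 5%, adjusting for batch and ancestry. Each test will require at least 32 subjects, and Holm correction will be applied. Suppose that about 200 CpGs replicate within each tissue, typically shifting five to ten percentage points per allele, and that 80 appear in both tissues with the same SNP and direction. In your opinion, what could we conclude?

Two unrelated lists of 200 CpGs drawn from 20,000 would share about two, against 80 observed. Many promoter CpGs sit near zero methylation and barely vary, so the eligible pool is smaller, but even a pool of 4,000 predicts only ten. It would have to shrink to about 500 to explain the overlap.

Blood retained in cortex could carry its own associations. At roughly a few percent of the DNA, however, it would turn a ten-point effect into a few tenths of a point, far below five to ten. Variants under probes could produce large shifts in both tissues, but those probes are excluded.

Power is the tighter limit. With about 100 donors and a threshold near 10⁻⁷, a SNP must explain roughly a quarter of the variance. At an allele frequency of 30% and a residual standard deviation of five points, that requires about 4.5 points per allele. Some shared effects will therefore miss significance in at least one of the four datasets.

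The result would support substantial sharing of strong local genetic associations between blood and frontal cortex: about 40% of those detected reproducibly, and probably more in truth. The other 120 per tissue are not thereby shown to be tissue-specific, and the estimate applies to this promoter-focused array.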